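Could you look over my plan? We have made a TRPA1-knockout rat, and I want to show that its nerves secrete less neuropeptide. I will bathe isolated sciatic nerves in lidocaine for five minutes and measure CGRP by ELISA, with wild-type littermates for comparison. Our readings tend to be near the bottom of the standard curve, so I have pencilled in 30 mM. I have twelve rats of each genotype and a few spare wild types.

Start at 10 mM instead. In mouse sciatic nerve, losing TRPA1 or TRPV1 removes over nine-tenths of release at that concentration. Going to 30 mM actually lowers the wild-type signal and recruits channel-independent secretion, partly through stored calcium, so a true knockout can look normal.

Rats need their own calibration. Test your spare nerves at 10 mM with and without extracellular calcium, stimulating each once. Look for strong release that disappears without calcium, since persistence suggests a route other than influx. Then compare genotypes, subtracting each nerve's preceding baseline.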